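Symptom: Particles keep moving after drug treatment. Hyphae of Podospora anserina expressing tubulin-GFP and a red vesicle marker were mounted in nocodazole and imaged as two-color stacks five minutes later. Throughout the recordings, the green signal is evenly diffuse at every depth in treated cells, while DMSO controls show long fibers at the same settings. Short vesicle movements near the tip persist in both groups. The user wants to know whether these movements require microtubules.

Most people would first compare the treated and control tracks and read continued movement as independence from microtubules. That is the right approach here.

That reading fails when bundles outlast the treatment. In freshly mounted Podospora they can survive 175 µM nocodazole, well above the roughly 50 µM used for budding yeast, and prompt removal takes about 350 µM. An experiment with no tubulin readout would therefore need a dose series reaching hundreds of micromolar, made from a 33 mM stock. These recordings, however, show that the fibers are absent from the very cells in which vesicles move. There is no reason to raise the dose or repeat the treatment.

Proceed with the normal analysis.

1. Use the existing stacks, and apply the same detection and tracking settings to both groups.
2. Note the diffuse green signal alongside each treated track. Dose guidance rests on little evidence and other labs have had mixed results, so make this quick check for each cell you include.
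3. Measure the fraction of vesicles moving, their speed and their run length across whole recordings, so that ordinary pauses do not distort the comparison.
4. Distinguish directed runs from random jiggling, which can continue without any track.
5. Compare the groups using cells or independent mounts as replicates. Movement that persists but slows could still be partly dependent on microtubules.
6. If directed runs are unchanged, report that they do not require detectable microtubules over the period filmed. State the concentration, DMSO percentage and imaging delay, and show both channels.
7. Test actin in a separate experiment, using latrunculin B and an actin reporter, if you want to identify the track.

Limit the conclusion to this cell type and timing. For trichogynes, whose bundles are thicker, confirm clearance afresh.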